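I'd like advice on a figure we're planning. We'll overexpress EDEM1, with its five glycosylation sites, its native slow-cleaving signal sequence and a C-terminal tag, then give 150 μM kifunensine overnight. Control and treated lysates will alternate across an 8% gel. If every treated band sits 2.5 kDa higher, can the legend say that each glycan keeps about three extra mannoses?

Many readers would suspect an unevenly running gel, but your alternating lanes take care of that.

The weaker link is using agreement with a predicted mass as proof of composition. Whenever several species fit the number, the one already in mind wins by default. Plant biochemists meet this on nonreducing blots, where background, probably on the plentiful leaf enzyme Rubisco, falls just where a disulfide-linked complex is expected.

For you, fifteen mannoses come to about 2.4 kDa, but a signal sequence left attached would supply 2–4 kDa too. Your legend would award the entire shift to sugar and overstate the retention.

Indeed, following long, high-dose kifunensine, overexpressed EDEM1 runs above its control even when both lack N-glycans. Delayed signal cleavage is a reasonable hypothesis, though it hasn't been demonstrated. Add denatured, fully PNGase F-digested portions of both lysates to the gel, next to each other. Only the amount by which the gap shrinks counts towards glycans. If some remains, write: "EDEM1 migrated more slowly after treatment, and mannose retention alone does not account for the difference."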